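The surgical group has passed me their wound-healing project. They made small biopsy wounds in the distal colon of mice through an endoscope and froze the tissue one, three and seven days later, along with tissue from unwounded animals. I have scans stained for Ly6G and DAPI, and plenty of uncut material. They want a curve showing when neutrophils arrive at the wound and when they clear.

Before plotting anything, I have to ask which cells carry this stain. Absorptive colonocytes in the distal mouse colon express Ly6G strongly, even without injury. A biopsy removes those cells and healing brings them back, so a Ly6G curve would mix neutrophil traffic with epithelial repair. A wound that had closed well could look persistently inflamed.

Subtracting the unwounded value won't help, because the amount of epithelium keeps changing. Nor will an isotype control or a higher threshold, since the expression is real. I need fresh sections, a separate neutrophil marker and a way to exclude epithelium.

1. I will stain for neutrophil elastase, E-cadherin and DAPI. Myeloperoxidase is my fallback, though it also labels some monocytes. S100A8 alone won't do, as inflamed epithelium can make it.
2. I will try the panel on healthy proximal, healthy distal and wounded colon, adding Ly6G to see whether our clone and fixation reveal the epithelial signal. The evidence comes from small groups of female BALB/c mice, so a local check is worthwhile.
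3. I will compare sites at the same distance from the anus, because epithelial Ly6G falls to little or none proximally.
4. I will classify E-cadherin-positive cells first, then count only elastase-positive, E-cadherin-negative cells, checking a subset for ring-shaped or lobed nuclei.
5. I will score neutrophils within epithelium or crypt abscesses by eye, since adjacent signals overlap.
6. For each mouse, I will divide total neutrophils by the length of muscularis mucosae examined, tracing its line across any gap at the wound. Oedema makes area unreliable.

Unwounded distal tissue should come out near zero. If my detections form continuous rows along the surface or crypts, I am probably still counting colonocytes. Meanwhile, I can use the existing scans only for counts restricted to lamina propria and submucosa.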